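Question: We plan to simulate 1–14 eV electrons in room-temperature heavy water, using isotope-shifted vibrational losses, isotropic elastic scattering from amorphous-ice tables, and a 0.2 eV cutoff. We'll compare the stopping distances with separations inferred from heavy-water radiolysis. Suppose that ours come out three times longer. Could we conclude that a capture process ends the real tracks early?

Best answer: You would be attributing a gap to missing physics while relying on an input extracted from a different state of matter. Such an input reflects both the original sample and the analysis applied to it. If it transfers badly, any adjustable process that you add will absorb the error.

Your borrowed input is the elastic table. In ordinary liquid water, ice values can deflect electrons too weakly and inflate distances severalfold, particularly below 20 eV. You could therefore credit capture with shortening that really comes from scattering. The cause is unknown and findings differ between labs, so for heavy water this is a suspicion to test.

Start with an ordinary-water run using liquid-microjet elastic mean free paths and their matching angular distributions. Simply multiplying the ice values won't repair every energy. Check against photoinjection distances below 2.5 eV and the root-mean-square radiolysis separation of about 7–8 nm at 8–14 eV. Then carry that elastic module into heavy water as a stated approximation. If distances around 5–15 eV are still too long, try capture, and report results with and without it, presenting any agreement as consistent with capture rather than proof of it.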